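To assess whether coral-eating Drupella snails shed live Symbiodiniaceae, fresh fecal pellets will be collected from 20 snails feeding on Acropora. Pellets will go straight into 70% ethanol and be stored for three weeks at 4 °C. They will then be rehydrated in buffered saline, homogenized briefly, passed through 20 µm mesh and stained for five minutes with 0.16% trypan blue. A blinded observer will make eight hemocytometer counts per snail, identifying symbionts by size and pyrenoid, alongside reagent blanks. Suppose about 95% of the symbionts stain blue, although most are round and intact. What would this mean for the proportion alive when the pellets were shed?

Trypan blue reports whether a cell's membrane excludes dye at the moment of staining. Reading 95% blue as 95% dead on shedding would require membranes to have remained unchanged between collection and counting.

Several parts of the procedure are unlikely to explain so high a figure. Five minutes in 0.16% dye is a mild exposure, and brief homogenization with a 20 µm mesh should spare most cells about 10 µm across. Confusion with debris is limited by the size and pyrenoid criteria, blanks and blinding. Twenty snails with eight counts each should give a precise estimate of staining, although precision cannot establish what caused it.

The storage step is decisive. Ethanol at 70% extracts membrane lipids and denatures proteins, killing and permeabilizing cells long before three weeks have passed. Refrigeration does not prevent this, and saline does not reseal them. A symbiont that left the snail healthy would take up dye just as one killed by digestion would. Nearly complete staining is thus expected whatever the original viability, and reagent blanks cannot expose the problem because they contain no living cells.

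The round, intact outlines might seem to argue for survival instead, but the cell wall and fixation preserve shape in dead cells too. They indicate only that many symbionts escaped gross digestion. Nor can the unstained 5% be treated as survivors or as a minimum, since those cells also spent three weeks in ethanol. Poor dye penetration through the wall, or faint colour scored as negative, would account for them more plausibly.

The result consequently says essentially nothing about the proportion alive at shedding, which could have been anywhere from none to nearly all. That conclusion is close to certain. Viability should be measured on new, unfixed pellets kept in seawater and stained promptly after collection, with fresh coral symbionts and a heat-killed portion processed alongside to confirm that the dye separates living from dead. The ethanol samples remain useful for abundance and morphology.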